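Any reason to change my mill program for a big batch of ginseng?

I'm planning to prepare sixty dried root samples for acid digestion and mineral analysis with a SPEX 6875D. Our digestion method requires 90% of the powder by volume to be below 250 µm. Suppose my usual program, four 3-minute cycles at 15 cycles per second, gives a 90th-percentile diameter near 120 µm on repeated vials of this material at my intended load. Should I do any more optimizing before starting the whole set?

No, your program is suitable as it stands.

There is a situation in which top speed lets people down. When dried ginseng has to be as fine as possible, 15 cycles per second in this mill is a poor choice, because it leaves about twice the mean particle diameter obtained at 10. Size also stalls after about four 3-minute cycles at that rate, so someone who is missing a tight limit should lower the rate before adding time.

On your figures, you aren't missing anything. Your requirement concerns the 90th-percentile diameter, you are measuring exactly that, and 120 µm is comfortably under 250 µm. The maximum rate is a sound choice whenever it already delivers the size you need. Comparing rates would use up root, nitrogen and instrument time in pursuit of fineness that your digestion doesn't call for.

Keep the same load, vials and cooling schedule, and clean the vials and impactors between samples as you normally would. Mill all sixty at 15 cycles per second for four 3-minute cycles, and go on to the digestion.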